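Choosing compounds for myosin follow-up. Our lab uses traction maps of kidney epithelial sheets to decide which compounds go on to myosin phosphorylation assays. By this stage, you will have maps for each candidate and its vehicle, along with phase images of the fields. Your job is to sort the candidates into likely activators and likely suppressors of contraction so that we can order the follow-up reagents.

The natural first move is to sort by treated-to-vehicle ratio in closed sheets. Controls can relax sharply on closing, however, making unchanged cells look activated.

1. Test both groups together at roughly 80% and 100% coverage, with equal timing, because the effect can reverse.
2. Compute E = ln(treated/vehicle) separately for each state, since pooling can cancel opposite effects.
3. Estimate E(100%) − E(80%) with a confidence interval over at least three experiments, because reversal is not established for most compounds.
4. Graph absolute traction before sorting. If only controls fall, record "lacks the drop at confluence", since activation remains unproven.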